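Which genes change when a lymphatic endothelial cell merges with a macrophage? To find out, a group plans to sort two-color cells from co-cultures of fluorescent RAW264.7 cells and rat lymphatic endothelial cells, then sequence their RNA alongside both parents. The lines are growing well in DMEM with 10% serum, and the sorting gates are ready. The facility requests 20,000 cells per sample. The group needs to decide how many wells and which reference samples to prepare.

Remove the serum after overnight attachment, because this largely determines whether there will be hybrids to sequence. Plate macrophages and endothelial cells at 1:2.5 in 5% serum. Next day, wash three times using calcium- and magnesium-free DPBS, then culture for five days in serum-free, low-glucose DMEM with 1% low-endotoxin, fatty-acid-free bovine albumin and no growth factors.

The reason lies in what enters the sorting gate, which collects hybrids, doublets and macrophages carrying ingested material. In maintenance medium, fusion is so scarce that the impostors could dominate the RNA. Withdrawal can enlarge the double-positive population more than tenfold.

Each well yields N × f × r cells, where N is its live endothelial-labeled count, f the double-positive fraction and r the sorting recovery. Each sample therefore needs 20,000 / (N × f × r) wells. Measure these terms in a pilot, since endothelial lines may differ.

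Starvation can also increase engulfment, so inspect sorted cells for evenly shared labels and multiple intact nuclei. Finally, starve both parental references identically, or starvation responses will masquerade as consequences of fusion.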